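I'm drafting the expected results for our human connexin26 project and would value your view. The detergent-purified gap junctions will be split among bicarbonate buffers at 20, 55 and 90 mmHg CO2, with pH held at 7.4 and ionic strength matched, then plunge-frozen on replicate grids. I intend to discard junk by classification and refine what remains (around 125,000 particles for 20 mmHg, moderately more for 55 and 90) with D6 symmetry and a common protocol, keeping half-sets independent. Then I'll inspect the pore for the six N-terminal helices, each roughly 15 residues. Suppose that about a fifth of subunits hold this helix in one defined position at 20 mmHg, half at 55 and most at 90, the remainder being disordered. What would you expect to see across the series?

Consider what one subunit experiences. In the tube, its helix moves between a defined position and disorder, with CO2 setting the balance. It then spends seconds on the grid before vitrification fixes it in under a millisecond or so. During that wait, CO2 can escape from the thin film. Bicarbonate replenishes it only slowly, so a long delay could compress the differences between conditions. Keep the tubes sealed, blot promptly and ideally supply matching gas around the grid. Taking your fractions as those present at freezing, though, the differences are preserved.

Once frozen, the subunit is averaged with its eleven partners and all the other particles. An ordered helix adds density in one place, while a disordered one is smeared out. D6 averaging therefore preserves mean occupancy, although it hides which subunits were ordered together.

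Could the smaller 20 mmHg dataset make its helices look worse simply through noise? It already contains 1.5 million subunit images, and even 50% more particles would reduce noise by only about 18%. That is small beside a roughly fourfold change in occupancy. Equal-sized subsets filtered to the same resolution would confirm this.

I would expect progressively stronger helix density in the same position: faint or absent at ordinary contours at 20 mmHg, recognisable but perhaps broken at 55, and continuous and most readily modelled at 90. Each hemichannel's pore should consequently look more constricted as CO2 rises, while the transmembrane core stays well defined. Compare maps scaled to that core, and describe the trend as increasing occupancy of one conformation.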